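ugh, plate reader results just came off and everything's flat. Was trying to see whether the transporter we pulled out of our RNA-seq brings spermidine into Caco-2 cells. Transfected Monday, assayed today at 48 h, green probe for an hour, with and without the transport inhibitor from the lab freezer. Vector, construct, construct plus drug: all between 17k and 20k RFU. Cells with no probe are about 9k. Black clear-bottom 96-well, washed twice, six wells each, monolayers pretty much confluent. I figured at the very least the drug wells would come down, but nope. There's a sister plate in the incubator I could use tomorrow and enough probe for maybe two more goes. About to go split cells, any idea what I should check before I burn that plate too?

Check whether the transfection worked first. Caco-2 cells transfect poorly, especially near confluence, and a few positive cells would vanish in a well average. That wouldn't explain the drug failing to lower native uptake, though, so much of your signal may also be stuck probe.

1. Put today's plate under a fluorescence microscope now. Rare bright cells suggest poor transfection, glowing plastic or cell outlines suggest sticking, and puncta in most cells suggest native uptake or endocytosis.
2. Check your reporter, or stain a few sister wells for the tag. A GFP reporter would overlap with your probe.
3. Look up the inhibitor's identity, age and working dose. Even good stock may not block your candidate, so use a 100-fold excess of unlabeled spermidine as the control.
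4. Tomorrow, spend just a few vector and construct wells comparing probe alone, probe plus competitor, and probe on ice, with cell-free probe wells too. Label for 20 to 30 minutes in HBSS, wash three times with cold buffer containing BSA, and read from the bottom.

If expression is decent and competition lowers the signal, use the rest of the plate. Otherwise, save your probe, transfect at 50 to 60% confluence or try HEK293T, and read by flow, gating on a far-red cotransfection marker. Today's result doesn't rule out your transporter.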